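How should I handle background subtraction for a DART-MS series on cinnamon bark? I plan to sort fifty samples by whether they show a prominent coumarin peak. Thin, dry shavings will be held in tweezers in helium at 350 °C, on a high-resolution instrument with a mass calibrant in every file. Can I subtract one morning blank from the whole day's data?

Best answer: Mass drift is what people usually fear over a long day, but your calibrant takes care of it.

A single blank works only if the samples leave the background unchanged, and yours are splintery objects in a fast, hot flow. Such objects can seed the path ahead with fragments, creating a background that jumps unpredictably. Coumarin-rich bark caught in the inlet would push later samples towards the high group, and a morning blank couldn't correct that.

For bark this is a suspicion, but dried leaves in forceps are known to be able to scorch and shed, so it isn't just a powder problem. Try the same containment, which stops particles while passing vapour. Fold 7 cm filter paper twice to form a cone, drop roughly 10 mg into its tip, and clamp it shut on the gas axis for 30 seconds. Test a coumarin-rich bark in triplicate, then run an empty cone, which should be back at baseline. If it is, use empty cones as your subtraction blanks, repeating them after strong samples.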